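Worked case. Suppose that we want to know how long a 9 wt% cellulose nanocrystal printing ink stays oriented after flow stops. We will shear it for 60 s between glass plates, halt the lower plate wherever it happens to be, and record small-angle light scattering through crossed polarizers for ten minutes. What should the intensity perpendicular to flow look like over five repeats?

Each repeat views the ink through an arbitrary piece of its holder. A holder that is not uniform can add an offset that persists within one measurement yet differs in the next, and a persistent offset is easily read as something the sample has retained.

Scattering from oriented domains should fade as they relax. The glass and optics, however, can supply narrow streaks in the same direction, crossed polarizers notwithstanding. If this instrument does so, expect some curves to level off higher than others, according to where the plate stops. We would overestimate how well the ink holds its orientation. Neither the presence nor the size of the offset can be predicted without a control.

The solution is to examine the empty fixture first. Step the lower plate through several angles, imaging each with the intended beam position, polarizers, exposure and gain, since one clear image says little about other positions. If there are streaks, clean and repeat, or program every run to stop at an angle shown to be clear. Failing that, apply one mask, sized from the blanks, to all runs before calculating azimuthal profiles. Follow the decay of whatever features remain resolved, and report the masked directions as unmeasured.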